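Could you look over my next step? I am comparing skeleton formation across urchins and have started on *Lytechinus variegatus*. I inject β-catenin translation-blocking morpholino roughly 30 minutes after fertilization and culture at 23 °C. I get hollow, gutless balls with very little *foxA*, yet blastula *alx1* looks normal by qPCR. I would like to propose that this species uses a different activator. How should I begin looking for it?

First test whether early β-catenin escaped your morpholino. In *Paracentrotus lividus*, skeletogenic genes require it, yet protein made within about 20 minutes of fertilization switches them on, even in embryos destined to be gutless.

Split one spawning into controls, eggs injected before fertilization, and zygotes injected as usual. Measure *alx1* and *foxA* at late blastula. If only egg injection eliminates *alx1*, it is dependent and brief production suffices. Pursue another activator if expression survives a reporter-verified egg block. The timing is known from one species, so measure yours before quoting it.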